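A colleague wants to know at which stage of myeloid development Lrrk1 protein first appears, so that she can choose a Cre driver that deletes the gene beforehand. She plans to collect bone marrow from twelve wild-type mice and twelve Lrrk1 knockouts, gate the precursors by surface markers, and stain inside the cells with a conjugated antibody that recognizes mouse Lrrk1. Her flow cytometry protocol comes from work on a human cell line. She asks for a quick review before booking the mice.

The protocol comes from human cells, and nothing yet shows that mouse precursors hold enough Lrrk1 for it. With the related Lrrk2, conjugated c41-2 recognizes the mouse protein, yet wild-type spleen cells contain so little that they stain like knockouts. Lrrk1 could fare better or worse. If she mistakes a weakly expressing stage for a negative one, she risks choosing a driver that acts too late.

She should first stain marrow from two or three mice of each genotype in one run, titrating the antibody. Cells overexpressing mouse Lrrk1 should go alongside, to distinguish scarce protein from a failed stain. Wherever wild types separate from knockouts, she can subtract the knockout median for that population and map the signal.

If only the positive control stains, she should try immunoblotting sorted precursors. An overexpressing mouse, which works for Lrrk2, would be an uncertain guide to when native protein appears. I recommend booking the pilot animals now and holding both the cohort and the choice of driver.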